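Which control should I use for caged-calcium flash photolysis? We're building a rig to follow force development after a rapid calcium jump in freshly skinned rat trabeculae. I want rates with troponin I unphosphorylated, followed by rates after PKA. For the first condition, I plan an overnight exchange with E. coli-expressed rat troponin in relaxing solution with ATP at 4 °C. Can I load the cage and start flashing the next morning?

Plan on a dephosphorylation step first. However you activate them, trabeculae prepared this way still hold around 0.9 mol phosphate per mol troponin I, about half the native amount. Your first flashes would probe a mixed population.

To see where yours stand, run a Phos-tag Western of the recombinant protein, unexchanged muscle, newly exchanged muscle and muscle carried through a dummy session. Compute (1P + 2 × 2P)/(0P + 1P + 2P) from the troponin I bands. Skip treatment only if the level is low after exchange and after the dummy session. If blotting isn't available, treat.

On the rig, rinse three times in rigor buffer, then three times with its EGTA replaced by 1 mM MnCl₂. Add lambda phosphatase to that manganese buffer at 3,000 units/mL and leave it for an hour at room temperature. Follow with three ten-minute relaxing washes, load the cage and measure. Save tissue afterward for another blot.

The phosphatase also acts on myosin-binding protein C and can alter force kinetics, so compare every post-PKA rate with that same trabecula's rate after phosphatase.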